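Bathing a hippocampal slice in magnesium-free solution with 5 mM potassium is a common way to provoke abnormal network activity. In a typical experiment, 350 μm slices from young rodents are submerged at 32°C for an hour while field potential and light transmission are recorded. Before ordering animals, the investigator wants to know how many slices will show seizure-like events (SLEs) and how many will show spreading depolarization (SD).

Base the estimate on species and chamber together. Rates borrowed from another low-magnesium preparation can badly overstate SD, because hyperexcitability alone does not ensure it.

| Submerged preparation | Slices expected to show SD |
|---|---|
| Rat, even with flow on both faces | Few or none |
| Mouse, flow on both faces | About 80% |
| Mouse, flow on top only | About 20% |

Youth does not close this gap, which is present even at three weeks. With submerged rat tissue, make SLEs the primary outcome, expect them in about three quarters of slices, and log SD as an exception. If SD is essential, use mice with two-sided flow, move the rat slices to a true interface chamber, or trigger it with focal potassium.

Divide the number of event-bearing slices you need by the expected fraction. Twelve rat slices with SLEs require about 12/0.75 = 16 recordings. Record in CA3 for the whole hour. These fractions rest on limited evidence and may vary with strain, so confirm them in a pilot.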